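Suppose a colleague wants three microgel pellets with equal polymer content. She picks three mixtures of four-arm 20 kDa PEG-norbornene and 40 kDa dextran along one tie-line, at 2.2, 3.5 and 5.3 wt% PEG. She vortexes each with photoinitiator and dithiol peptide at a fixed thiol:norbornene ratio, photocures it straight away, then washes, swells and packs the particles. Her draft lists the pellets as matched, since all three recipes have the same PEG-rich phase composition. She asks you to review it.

The pellets should not be listed as matched. When this mixture is vortexed and cured immediately, the polymer content of the packed pellet rises linearly with overall PEG concentration. It does not follow the tie-line's PEG-rich endpoint, which describes the liquid at equilibrium. Doubling overall PEG gives about half as much polymer again, so her design is really a concentration series.

To get matched pellets, she should give every batch the same overall PEG and keep the chemistry fixed. She should also keep the interval between vortexing and curing short and constant, since a wait of a little over half an hour can raise polymer content substantially.

Her three recipes would make a useful calibration. She should swell the washed particles overnight in deionized water, pack them identically, let them recover overnight and decant. Thermogravimetry then gives polymer content as the mass lost at about 350–425 °C divided by wet mass. She should fit a straight line against overall PEG, read off the concentration for her target and make all three matched batches at that concentration.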